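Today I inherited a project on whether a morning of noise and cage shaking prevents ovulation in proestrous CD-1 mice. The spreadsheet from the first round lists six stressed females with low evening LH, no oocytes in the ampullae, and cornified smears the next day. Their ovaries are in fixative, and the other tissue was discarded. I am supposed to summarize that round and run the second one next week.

Can I say those six never ovulated? Nobody looked below the ampulla, which is where oocytes from an early ovulation could have been by morning. Evening blood would not reveal that event, and cornification only tells me about estradiol. My summary will say that normally timed ovulation was disrupted, with early, delayed and blocked ovulation all still possible. Meanwhile, I can section the ovaries for fresh corpora lutea.

Next week I need the whole length of both oviducts, harvested 16 to 17 hours after LH should peak. Once controls show the expected ampullary cumulus masses, I will check the stressed mice. An empty or slender ampulla will be my cue to pick through every remaining loop, recording counts, locations and any tears. Oocytes lower down will go in as suspected early ovulation, and a negative will require two completely searched tubes. I will keep the LH verdict in its own column.

Little is known about how this varies among strains, so any suspected cases will justify an earlier harvest in a third round.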